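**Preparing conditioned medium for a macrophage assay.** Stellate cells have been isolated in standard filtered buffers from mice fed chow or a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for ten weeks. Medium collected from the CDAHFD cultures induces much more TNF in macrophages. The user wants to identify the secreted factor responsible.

CDAHFD livers can carry bacteria, probably from the gut, into cultures despite technique that keeps chow preparations clean. Bacterial products could explain the TNF, so inspect the cultures before hunting for factors. Repeat both isolations with penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in every buffer from digestion onward. Keep antibiotics in the medium and test it for endotoxin, which they do not remove. Collect the fragile, droplet-rich, green-autofluorescent cells separately. They appear to be stellate cells, but co-stain for desmin, CD45 and F4/80 to check for macrophages.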